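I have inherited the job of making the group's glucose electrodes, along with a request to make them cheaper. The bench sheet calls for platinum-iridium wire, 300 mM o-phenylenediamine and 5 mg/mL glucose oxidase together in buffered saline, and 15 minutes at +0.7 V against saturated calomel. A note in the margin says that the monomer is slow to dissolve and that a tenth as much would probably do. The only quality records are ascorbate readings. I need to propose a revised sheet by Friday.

The margin note tempts me. The film stops its own growth, so it should seal with far less monomer, and I would have more enzyme per unit of monomer. But sealing and capturing enzyme are separate jobs, and that ratio is no guide to the second. Going down to around 10 mM could leave me with only a few percent of the glucose signal. Our ascorbate records would look just as good as before.

I will therefore hold the monomer at 300 mM and cut the enzyme to 1 mg/mL, which should leave sensitivity about where it is. I will also make a set in plain distilled water. That takes minutes to seal but may improve selectivity.

I cannot treat the monomer effect as settled, since reports conflict and the mechanism is unproven. To see whether it holds on our rig, I will add sets at 100, 30 and 10 mM with the same 1 mg/mL enzyme. Each set gets several wires, and the old recipe serves as a further control.

What do I need from each wire? Before coating, I need its current in 1 mM ascorbate. Afterward, I repeat that reading and divide coated by bare, hoping for 0.1–0.3%. I will take readings at lower levels too, because the response is nonlinear.

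Then comes the measurement our records lack, a glucose curve carried toward saturation. Fitting current density to J = Jmax/(1 + KM/[glucose]) gives me sensitivity as roughly Jmax/KM. I will read a depressed Jmax as a sign of scarce active enzyme, and a raised KM as a sign of poor substrate access. To rule out a detection fault, I will divide the glucose slope by that wire's peroxide slope, which should give about 2%.

The revised sheet will use whichever bath gives the smallest ascorbate-to-glucose current ratio at 1 mM each. It will also require a glucose calibration for every batch.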